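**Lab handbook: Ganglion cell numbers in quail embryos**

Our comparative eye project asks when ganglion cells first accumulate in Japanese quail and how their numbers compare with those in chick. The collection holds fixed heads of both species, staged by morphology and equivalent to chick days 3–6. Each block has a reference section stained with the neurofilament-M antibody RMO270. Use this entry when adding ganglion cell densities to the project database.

The natural first move is to count stained cells on the reference slides. In chick, however, neurofilament-M and RA4 appear temporarily in precursors of all neuronal classes, some of which share the ganglion cell's migrating shape and vitreal location. Record such counts only as mixed young neurons and precursors.

1. **Match stages and cut 10 µm central sections at equivalent positions.** Maturation spreads outward.
2. **Stain for Islet1 (initially 1:50), Prox1 (1:5,000) and DNA.** Replacing neurofilament is the main correction.
3. **Count nuclei with Islet1 but no Prox1 at every depth, using thin confocal planes.** This includes migrating ganglion cells and omits horizontal cells.
4. **At the day 6 equivalent, reject choline acetyltransferase-positive cells.** Cholinergic amacrine cells meet the step 3 criteria too.
5. **Revalidate in quail.** The evidence is largely qualitative and comes from chick. Look for agreement with Brn3a and no AP2α overlap, and check when choline acetyltransferase first appears.
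6. **Stop before the day 7 equivalent.** Islet1 then spreads more widely among other neurons.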